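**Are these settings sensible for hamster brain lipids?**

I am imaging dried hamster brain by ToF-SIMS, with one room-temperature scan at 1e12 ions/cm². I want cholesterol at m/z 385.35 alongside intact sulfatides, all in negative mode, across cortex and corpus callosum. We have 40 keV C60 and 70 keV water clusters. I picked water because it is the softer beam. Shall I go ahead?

Your soft beam is water and your polarity is negative, so gentleness and sensitivity point the same way. Choosing by softness backfires with Ar/CO2 in positive-mode scans of dried brain, where it gives less m/z 369 than 40 keV C60 despite fragmenting less. Water enhances ionisation, and it is the preferred beam for m/z 385.35 and intact lipids. C60 would give you weak cortical cholesterol in this polarity. Go ahead, using about 0.35 eV/u, which means roughly 11,000 water molecules per cluster at 70 keV.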